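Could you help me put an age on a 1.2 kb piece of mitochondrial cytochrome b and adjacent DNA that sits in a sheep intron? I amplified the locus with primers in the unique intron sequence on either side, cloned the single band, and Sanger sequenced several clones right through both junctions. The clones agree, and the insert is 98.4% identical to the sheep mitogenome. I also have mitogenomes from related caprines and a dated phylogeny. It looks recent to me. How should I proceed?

Sequences like yours are copied from nuclear molecules, because only those carry both primer sites. High identity needs checking when it comes from a genome assembly, where abundant mitochondrial reads can apparently overwrite an old insertion. Your clones never passed through that process, so take the 98.4% as real and date it as usual.

Reconstruct the ancestral caprine mitogenome, of age T. At sites where it differs from modern sheep mtDNA, find the fraction f at which your insert has the modern base. Calculate (1 − f) × T, and report a range.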